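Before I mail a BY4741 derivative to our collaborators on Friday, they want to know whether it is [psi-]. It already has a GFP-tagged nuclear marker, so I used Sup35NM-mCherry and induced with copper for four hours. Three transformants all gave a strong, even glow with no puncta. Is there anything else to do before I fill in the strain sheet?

Yes, retest it, and write "status unknown" for now. A [PSI+] strain would usually give that same glow with Sup35NM-mCherry, most likely because clipped-off fragments remain soluble and fluorescent. Extra transformants simply share the blind spot.

Since green is occupied, use Sup35NM-TagRFP-T. Express it in your strain and in known [PSI+] and [psi-][pin-] strains side by side, using 50 µM copper sulfate just long enough for the positive to show clear puncta. An even glow in yours supports [psi-] only once that control has worked.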